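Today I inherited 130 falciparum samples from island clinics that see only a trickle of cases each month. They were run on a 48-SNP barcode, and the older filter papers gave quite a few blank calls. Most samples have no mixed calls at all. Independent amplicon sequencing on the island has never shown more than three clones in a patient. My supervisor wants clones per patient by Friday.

I would instinctively give THE REAL McCOIL's categorical method plenty of room, expecting a maxCOI of 20 to affect only heavily mixed samples. That is unsafe here. Even samples with no heterozygous calls can land near that ceiling, particularly those full of blanks or minor alleles. So I will set maxCOI to 3, from the amplicon evidence, and start M0 at 2. Since this behaviour is known from simulations, I will also try higher caps and other starts. I will distrust homozygous samples that leap, and loosen the cap only if heterozygosity warrants it.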